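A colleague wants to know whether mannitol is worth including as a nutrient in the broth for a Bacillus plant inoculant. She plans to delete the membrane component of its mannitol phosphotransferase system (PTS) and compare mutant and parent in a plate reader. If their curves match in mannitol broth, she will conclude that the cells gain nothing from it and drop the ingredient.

Her control lacks a transporter component but retains every enzyme for mannitol breakdown. Matching curves could therefore mean that both strains are feeding, and she would discard a useful ingredient.

E. coli PBIO729 illustrates the risk. It grows on 1% L-sorbose even without the transporter genes sorAM, with other PTSs plausibly providing entry. Deleting the reductase gene sorE removes both that growth and the benefit of sorbose in broth. Whether her Bacillus behaves similarly on mannitol is something she needs to establish, so I recommend four additions.

First, she should inoculate washed parent and mutant cells into minimal medium with mannitol at the intended concentration. Glucose cultures will show that the cells can grow, and cultures without carbon will reveal growth on carryover. She should allow about 72 hours so that slow use is not missed.

Second, she should run each strain in broth with and without mannitol, and divide the area under the first curve by the area under the second. A ratio comfortably above one points to use. If the mutant gains nothing in broth and fails to grow on mannitol alone, she can keep it.

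Third, if use continues, she should try an in-frame deletion of the earliest pathway-specific enzyme for which the genome suggests no replacement. Mannitol-1-phosphate dehydrogenase is the natural candidate. The new mutant needs the same tests and confirmation by complementation.

Fourth, she should treat a ratio comfortably below one as inhibition. The PBIO729 sorE mutant grows worse in broth when 1% sorbose is added, and a comparable response here would inflate mannitol's apparent food value. Matching growth in plain broth would not exclude this. A lower concentration is worth trying, but if inhibition remains, she must describe the gap as nutrition and sensitivity together.

My recommendation is to keep mannitol in the recipe for now and run these checks before deciding its value.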